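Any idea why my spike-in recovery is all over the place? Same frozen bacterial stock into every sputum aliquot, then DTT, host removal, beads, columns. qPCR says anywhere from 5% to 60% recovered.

My bet is that host removal is destroying part of your spike. Most methods lyse host cells and then digest exposed DNA, and bacteria damaged by freezing and thawing get caught too, especially Gram-negatives. Small differences in thawing or time in DTT can then produce large swings. Try a fresh culture, or single-use glycerol aliquots thawed identically and mixed well.

Next likeliest is the sputum itself, since incompletely liquefied samples pellet badly. Use an equal volume of 0.1% DTT until fluid, dilute in PBS, spin at about 10,000 g for 10 minutes, and leave a little liquid over the pellet. Make sure the nuclease is removed or inactivated before bead-beating, too. The other candidate is qPCR inhibition, which dilution or an extra cleanup should fix.

Check inhibition first by running existing extracts neat and at 1:10. A shift well short of 3.3 cycles gives it away. Then split one homogenized sputum pool into triplicates, with frozen spike added before host removal, fresh spike before, and frozen spike after. Compare each with a direct extraction of the same stock. If only the first is erratic, it's freeze damage. If both early spikes suffer, blame depletion or pellet loss. If all three vary, look at stock clumping, bead-beating or the columns. If all are tight, differences between sputa or between days are responsible.

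If it won't settle, spike after host removal to track extraction alone, and measure absolute load on an undepleted aliquot. Don't correct your existing counts with these recoveries, because the native bacteria may behave differently. If the sputum was frozen too, you may also be losing organisms such as Pseudomonas.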